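RepeatModeler and RepeatMasker alone give a plausible-looking repeat total yet miss most tandem repeat sequence in the large, repeat-rich, long-read genome assembly of the slug *Deroceras laeve* (about 2 Gb). This workflow reports a few percent simple repeats and almost no satellites, which are long arrays of head-to-tail copies. A separate Tandem Repeats Finder (TRF) search adds over a quarter of the assembly to the total. A near-zero satellite figure therefore does not show that a genome is tandem-poor or that masking is complete.

A possible reason is that library discovery targets interspersed elements, such as transposons, and RepeatMasker's built-in tandem search targets short units, so arrays of longer units escape both. Part of the gain may instead reflect permissive or overlapping TRF calls. Either way, give tandem repeats their own search and report how you counted them.

1. Build your repeat library and run RepeatMasker as usual. A workable way to prepare for TRF is to hardmask the interspersed repeats in a copy of the assembly, replacing them with Ns so that they are not counted again.

2. Run standalone TRF on that copy and record the settings. TRF needs no library, but it only reports repeats up to the maximum period, or unit length, that you set.

3. Merge overlapping hits, because one array can be reported at several periods. Calculate total repeat content as the length of the union of TRF and RepeatMasker intervals divided by assembly length. Also report the bases added by TRF as their own category.

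4. Compare that union with RepeatMasker's coverage alone, including its simple and low-complexity hits. The difference shows how much your total depends on the tandem search.

5. If the gain is large and you need a mask for gene prediction, first try softmasking the union, which lowercases those bases, on one chromosome. A benefit to gene models isn't established, so confirm that the added mask largely spares transcript-supported coding exons before extending it.

How far this shortfall extends to other species or to short-read assemblies isn't established, and its size in the slug is not a correction factor. The usual workflow is enough when you need only interspersed repeats and label the figure that way, or when a direct tandem search of your assembly adds little. For a large long-read assembly, run the separate tandem search by default and include it in the repeat total.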